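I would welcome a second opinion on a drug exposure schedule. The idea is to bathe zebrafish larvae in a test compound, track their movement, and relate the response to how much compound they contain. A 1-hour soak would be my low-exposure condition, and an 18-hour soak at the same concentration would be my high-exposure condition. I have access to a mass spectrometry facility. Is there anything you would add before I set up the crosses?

A longer soak can leave less drug in the animal. In AB zebrafish aged 6–7 days, 5 mM sodium valproate gives a whole-body level of a few percent of the bath at 1 hour, and about two-thirds less at 18 hours. Labs differ in what they find, so check your own system. If your compound behaves that way, your low and high labels are reversed.

Stagger the starts so that both soaks finish at the same larval age. Track movement at each duration against solvent controls, and collect three pools of six larvae per duration. Wash all pools thoroughly and identically, then quantify by liquid chromatography–tandem mass spectrometry, with standards in larval extract.

Include larvae that are dipped and immediately washed, to reveal drug carried on the surface. Record final bath concentration, pH and larval health. Correct any substantial carryover, bath drift or sickness, and repeat.

If levels rise, keep your labels. If they hold, treat the groups as two durations at a similar final level. If they fall, make 1 hour your higher-level condition.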